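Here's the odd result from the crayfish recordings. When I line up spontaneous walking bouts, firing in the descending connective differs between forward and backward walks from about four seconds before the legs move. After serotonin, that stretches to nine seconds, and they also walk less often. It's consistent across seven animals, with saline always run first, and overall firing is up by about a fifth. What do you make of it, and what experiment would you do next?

My best bet is that serotonin slows the fluctuations that bias direction. It needn't mean they decide nine seconds ahead. Aligning on walks hides all the similar fluctuations that led nowhere, and slower activity stays separable further back. Walking may also be harder to trigger, but fewer walks alone needn't stretch the lead.

The main rival is order, since animals settle or tire with time and serotonin always came second. Detection could also contribute, as more spikes can make the same divergence significant earlier, and longer pauses give you more uncontaminated baseline. First, thin the spikes to equal rates, match bout numbers and preceding rest, and compare curve shapes and autocorrelation times at rest.

Then cut past-only windows at regular times throughout rest, and test on held-out blocks whether they predict forward, backward or no walk at several horizons. They may, especially if pauses are short. Also simulate each condition's dynamics, triggering walks from forward-like or backward-like states through an independent random gate matched to the walk rate. If that gives four and nine seconds, you don't need an earlier decision to explain them. Shuffling labels can't test this, because the aligned epochs really differ.

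Next I'd run saline then saline against saline then serotonin in the same animals, with identical timing, counterbalanced and a couple of days apart. Use separate groups if the electrodes won't last. If the second saline also stretches the lead, time is the explanation.

If the effect survives, trigger a directionally neutral stimulus during forward-like firing, backward-like firing and at random, at a few intensities. A raised threshold predicts that serotonin increases the stimulus needed while firing still biases direction. An unchanged threshold with a longer autocorrelation time at rest would favour slower dynamics instead.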